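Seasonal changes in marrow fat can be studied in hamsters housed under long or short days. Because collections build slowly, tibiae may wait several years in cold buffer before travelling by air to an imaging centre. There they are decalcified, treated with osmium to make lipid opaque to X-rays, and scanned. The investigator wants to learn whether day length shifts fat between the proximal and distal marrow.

An apparent shift can be leakage. A ruptured proximal wall releases marrow while distal fat remains, so thresholding alone misleads even when distal staining is excellent. Evidence for this is limited and comes from mice, so check the hamster bones directly. Blind to day length, examine cross-sections for split cortex with missing marrow. Within each sex and lighting group, compare ruptured and intact specimens by region. Calculate proximal fat, total fat and any regional ratio from intact specimens only, retaining other distal values where the region is undamaged and comparable.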